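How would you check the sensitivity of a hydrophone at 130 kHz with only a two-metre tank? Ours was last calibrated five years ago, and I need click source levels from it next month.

I'd compare it with a recently calibrated hydrophone using short tone bursts. Two metres is plenty, because you can measure before the echoes arrive.

- Wet both hydrophones with dilute detergent to shed bubbles, and soak them for an hour.
- Place a projector and the reference 0.5 m apart, at least 0.5 m from the walls, bottom and surface. That gives about 400 µs free of echoes.
- Send 15-cycle bursts at 130 kHz, ten per second. Average about 100 and measure the voltage over the steady middle cycles.
- Put yours in exactly the same spot and repeat. Its sensitivity in dB is the reference's plus 20 log10(your voltage/reference voltage), allowing for any gain difference.
- Cover 100 to 160 kHz in 5 kHz steps, or wider for broadband clicks, and remount three times to check repeatability.

Expect 1 to 2 dB of uncertainty, so agreement with the old certificate within that is reassuring. Use your field cable, preamplifier and recorder, and mark the side facing the projector, since rotation can change sensitivity by a few dB.

If you can't borrow a reference, three-transducer reciprocity works in the same tank, provided one transducer both transmits and receives. Otherwise, record next month as planned, log the gains, and apply a laboratory calibration afterwards.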